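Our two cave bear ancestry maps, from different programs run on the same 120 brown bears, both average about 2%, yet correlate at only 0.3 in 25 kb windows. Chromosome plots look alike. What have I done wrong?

Probably nothing. At 2% ancestry, a 25 kb window's value often depends on a few short, old tracts, and programs disagree about those while agreeing on the broad pattern that chromosome plots show. Averaging 120 bears can't restore a tract that one program misses in every carrier. Recompute the correlation at 100 kb, 1 Mb, 5 Mb and 10 Mb. A steady climb suggests ordinary fine-scale uncertainty. With ancestry this old and rare, good agreement may take several megabases, though the scale depends on your bears' history.

The next possibility is that you're comparing different quantities, such as hard calls and posteriors. Convert both to mean posterior ancestry if you can, over the same callable sites, with missing data excluded rather than scored as zero. Match the reference samples and admixture time too, and try transversions only, since damage in the cave bear DNA can affect programs differently.

If agreement stays poor at 5 to 10 Mb, or even long, confident tracts don't overlap in the same bear, check the assembly, coordinates and sample order. Sliding one map a few windows each way will expose an offset, because the correlation should peak at zero shift.

To choose between the programs, simulate genomes with known tracts, run both, and work at the smallest window size where they recover the truth well. Failing that, report only conclusions that hold with both maps and across posterior cutoffs, remembering that the programs can share biases. Shared calls make good follow-up candidates, but they favor long tracts in low recombination regions, so avoid using that intersection to test for selection.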